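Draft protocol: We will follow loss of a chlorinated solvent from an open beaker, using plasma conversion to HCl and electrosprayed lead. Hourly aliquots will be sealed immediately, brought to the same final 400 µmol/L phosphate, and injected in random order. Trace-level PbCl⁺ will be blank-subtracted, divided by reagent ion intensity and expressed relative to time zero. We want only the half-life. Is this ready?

Evaporation while samples queue is covered by sealing them. The division looks riskier, since a reference that drops further than its signal inflates the result. With lead, whose chloride selectivity is reflected in aqueous formation constants, phosphate depletes reagent ions about three times as much as PbCl⁺, probably because PbH₂PO₄⁺ still ionizes HCl.

To distort a half-life, however, that inflation must vary between aliquots. Yours all contain equal phosphate, so one factor multiplies every point and cancels against time zero. Run it as drafted:

1. Subtract the blank and divide by reagent intensity.
2. Express each value as a fraction of the first.
3. Fit the decay and report the half-life.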